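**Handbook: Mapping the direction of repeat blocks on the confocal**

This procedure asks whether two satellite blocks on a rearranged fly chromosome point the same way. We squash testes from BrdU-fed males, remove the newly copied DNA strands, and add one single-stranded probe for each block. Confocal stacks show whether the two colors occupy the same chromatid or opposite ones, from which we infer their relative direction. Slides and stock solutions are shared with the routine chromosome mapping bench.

Fix these squashes in 13% acetic acid/4% formaldehyde. The routine mapping fixative, 45% acetic acid/2.2% formaldehyde, can damage DNA within minutes and allow hybridization regardless of BrdU. Exonuclease III probably enters at acid-induced breaks in either strand, so a probe may mark both chromatids and obscure direction.

Keep 1 mM EDTA in solutions, except the exonuclease reaction and the rinse before it, because the enzyme needs magnesium.

1. Label for one S phase so that each chromatid has one substituted strand. Germline stem cells cycling about every 12 hours need 16–18 hours of feeding. Process unlabeled males alongside.
2. Swell testes in 0.5% sodium citrate for 5–10 minutes to help chromosomes separate.
3. **Fix for 4–5 minutes in 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.** The lower acidity helps keep parental strands intact.
4. Squash, freeze in liquid nitrogen, lift the coverslip, dehydrate in ethanol and dry to secure the spreads.
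5. Rehydrate and remove competing RNA with RNase A for 15 minutes at 37°C. Postfix in 4% formaldehyde/PBS, dehydrate and dry.
6. Apply 0.5 µg/mL Hoechst 33258 for 15 minutes, then deliver 5,400 J/m² at 365 nm to nick substituted strands.
7. Rinse, then remove those strands with 3 U/µL exonuclease III for 15 minutes at 37°C.
8. Wash, incubate in 50% formamide/2× SSC for 10 minutes at room temperature, and dehydrate in cold ethanol.
9. Denature and chill the probes, then hybridize for 16 hours at 37°C. Never denature the slide, since that would expose both strands.
10. Image the unlabeled slides first, expecting essentially no signal. If they fluoresce, try less acid until they are blank and spreads remain readable.

The 13% figure comes from practice with testis rDNA and has not been optimized, so repeat step 10 for each new target.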